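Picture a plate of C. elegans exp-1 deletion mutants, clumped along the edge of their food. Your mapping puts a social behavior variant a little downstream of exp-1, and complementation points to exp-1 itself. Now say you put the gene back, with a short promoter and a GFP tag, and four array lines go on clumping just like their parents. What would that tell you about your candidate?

It would tell you very little, because this gene can fail that test. Inject two fosmids together, WRM0620bF02 and WRM066cE09, and both aggregation and bordering are rescued. They cover 70 kb, vastly more than you mapped, and neither does the job effectively alone.

Does that prove a distant enhancer? No, because you've also added more DNA and more genes. To learn whether extra sequence matters, you'd compare one clone against the pair at matched dose.

So keep your candidate, and inject both fosmids at 10 ng/µL each, with 4.5 ng/µL of Pelt-2::GFP.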